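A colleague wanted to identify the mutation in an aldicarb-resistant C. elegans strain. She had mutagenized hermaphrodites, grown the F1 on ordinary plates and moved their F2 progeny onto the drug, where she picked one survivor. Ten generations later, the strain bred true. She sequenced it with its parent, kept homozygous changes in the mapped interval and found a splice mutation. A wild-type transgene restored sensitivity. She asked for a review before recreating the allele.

A quick one-gene conclusion would overlook a partner if the founder had been a selected F1 that needed two heterozygous recessive mutations. One could then become fixed while the other, in an essential gene, disappeared, making early DNA and heterozygous calls necessary. Here, however, selection began in the F2, when a recessive mutation could already be homozygous. One gene therefore accounts for both the survivor and its descendants. Her homozygous filter suits this screen, and the mapping and rescue support her candidate. She should recreate the splice allele as planned.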